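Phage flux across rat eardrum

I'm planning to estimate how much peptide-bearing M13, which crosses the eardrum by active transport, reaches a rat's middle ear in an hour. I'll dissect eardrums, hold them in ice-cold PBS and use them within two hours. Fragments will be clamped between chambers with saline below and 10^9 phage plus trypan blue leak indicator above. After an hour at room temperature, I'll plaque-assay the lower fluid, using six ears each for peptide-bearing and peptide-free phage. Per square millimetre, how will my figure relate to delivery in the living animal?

Because the transport is active, the first question is whether your tissue will still be working. The eardrum is very thin, so diffusion can supply its oxygen without a circulation. Up to two hours in cold PBS followed by an hour in saline is a modest demand on its reserves, and cold arrest of vesicle traffic is generally reversible. Cutting and clamping mainly injure the edges. I would not expect these steps to abolish transport in the exposed centre, and your dye and peptide-free phage will reveal gross damage and background leakage.

Temperature is the more credible source of bias. If transport slows roughly two- to threefold per ten degrees, room temperature could lower the rate roughly two- to fivefold, although some vesicular steps are more sensitive than that. The gap may be smaller if the living comparison is an anaesthetised rat whose eardrum lies under a cool drop. The chamber also keeps everything that crosses available for collection, whereas phage in a living middle ear can stick to mucosa or be cleared, which narrows the difference in recoverable counts. To make the chamber misleading as a rough estimate, the net loss would need to be tenfold or more. That is possible, but it is not the likeliest outcome for fresh tissue.

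I would expect your figure per square millimetre to be of the same order of magnitude as delivery in the living rat, more likely somewhat low than high. Subtract the peptide-free background, divide by the exposed aperture area, and compare at the same phage concentration and contact time. Treat it as an approximate, probably conservative estimate. If you need accuracy within about twofold, run some fragments in glucose-containing medium at 35–37°C and calibrate against a few living ears.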